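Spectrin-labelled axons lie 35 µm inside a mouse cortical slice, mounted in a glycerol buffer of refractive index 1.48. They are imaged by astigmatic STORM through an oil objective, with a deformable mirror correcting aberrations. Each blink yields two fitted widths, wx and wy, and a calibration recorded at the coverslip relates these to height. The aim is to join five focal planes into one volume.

Near focus, wx − wy ≈ kz, so axial error is σ(wx − wy)/|k|. Index mismatch adds a path error proportional to depth. The mirror removes its low orders, but the remaining spherical aberration rounds the spots, shrinking k. Using the coverslip slope k₀ then reports zk/k₀, flattening every plane. Recalibrating leaves k small and the error large.

Therefore, restore k by increasing astigmatism with depth. Simulate the point spread function at 35 µm, refocus, subtract only the corrected modes, and scan astigmatism amplitudes. After correction, apply the one that reproduces the coverslip curve.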